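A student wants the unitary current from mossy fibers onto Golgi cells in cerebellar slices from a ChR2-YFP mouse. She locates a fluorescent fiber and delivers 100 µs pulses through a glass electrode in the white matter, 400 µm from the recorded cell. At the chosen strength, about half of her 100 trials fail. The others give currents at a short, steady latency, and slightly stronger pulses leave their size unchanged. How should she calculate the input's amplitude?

The pulses come from an electrode far along the axon, so the terminal is at rest until a fully formed spike arrives.

Let s be the probability that a pulse fires the axon, r the probability that a spike releases transmitter, and A the mean current when release occurs. The mean across all trials is M = s × r × A, and the fraction of successes is P = s × r. Therefore A = M/P, which is simply the mean of the successes.

This gives the unitary amplitude provided A does not depend on stimulus strength. That condition can fail when brief, dim light excites a terminal directly. Slow depolarization is thought to reduce calcium entry, giving late, miniature-sized events, and one must then raise the energy to a plateau. Reports of that effect vary, so anyone using light should check amplitude against energy.

Here the opsin plays no part in stimulation, and pulse strength changes only s. Her stable amplitudes and latencies agree with this. She should average the baseline-subtracted successes as usual and report the failure rate alongside.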